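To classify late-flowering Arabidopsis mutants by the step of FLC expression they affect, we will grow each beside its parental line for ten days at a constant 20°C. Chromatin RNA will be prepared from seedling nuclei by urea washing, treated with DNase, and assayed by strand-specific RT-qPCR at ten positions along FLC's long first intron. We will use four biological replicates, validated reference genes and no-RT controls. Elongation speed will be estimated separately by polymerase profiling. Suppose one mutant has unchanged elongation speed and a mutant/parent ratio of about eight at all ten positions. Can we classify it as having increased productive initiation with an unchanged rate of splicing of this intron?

We start with what sets the signal. At steady state, RNA abundance at an intronic position equals the flux of polymerases through it multiplied by how long that sequence remains on chromatin. That lifetime is the travel time to the intron's end plus the wait for splicing and removal. DNase and no-RT controls address genomic DNA, strand specificity excludes antisense COOLAIR, and replication with validated references makes an eightfold change credible.

With speed unchanged, eightfold higher productive initiation would raise every position eightfold, as observed. Slower splicing would instead add the same delay everywhere, giving a larger ratio near the 3′ end, where the remaining travel time is shortest. A flat profile therefore seems to favour initiation, but only if travel time is a substantial part of the lifetime.

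Let us try some illustrative numbers. The intron is about 3.5 kb, so suppose crossing it takes three minutes and splicing takes another ten. Slowing splicing eightfold with no change in initiation gives 83/13, or 6.4, at the 5′ end and eight at the 3′ end. That entire gradient is about a third of a qPCR cycle. Fourfold higher initiation with twofold slower splicing gives 7.1 to eight, which is flatter still. Four replicates could easily report either as about eight throughout. Much faster parental splicing would make the gradient obvious, but we have not measured that rate, and all ten amplicons share the same unknown wait.

We therefore need a measure of flux that is independent of intron lifetime. Our polymerase profiling may supply it if it can be quantitatively normalized between lines, since at equal speed, eightfold higher productive initiation requires about eightfold more elongating polymerase across FLC.

On the stated results alone, we risk labelling a splicing or mixed mutant as an initiation mutant. We should leave it unclassified until polymerase density shows whether flux accounts for the full increase.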